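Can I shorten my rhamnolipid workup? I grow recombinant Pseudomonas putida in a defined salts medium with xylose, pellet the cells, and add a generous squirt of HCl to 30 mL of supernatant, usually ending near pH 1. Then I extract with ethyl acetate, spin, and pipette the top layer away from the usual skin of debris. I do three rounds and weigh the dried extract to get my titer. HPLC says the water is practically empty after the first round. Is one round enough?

One round may be enough, but your measurement cannot show that, and your titer may already be low. The skin is an interphase, probably proteins and peptides with rhamnolipid caught among them. When it is substantial, you can lose a third to three quarters of your product even though the water is empty. Further rounds on that water cannot bring it back.

Your most useful change is to control the acid. Going down to pH 1 encourages the skin, and so does staying near neutral.

1. Stay with minimal medium, and set aside some untreated supernatant. Rich media supply peptides that can cause trouble even after pH adjustment.
2. Use a meter and add HCl to reach pH 3.0. Lower is not safer, so reverse an overshoot with NaOH before the solvent goes in.
3. Add 6 mL of ethyl acetate to your 30 mL. Shake at about 250 rpm for 30 minutes at room temperature.
4. Centrifuge, examine the boundary and write down the volume of each phase. You will get back less than 6 mL of solvent because some dissolves in the water.
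5. Take off the clear top layer and retain any skin. A wash with fresh solvent might release product from it, though that is untested.
6. Run HPLC on the untreated supernatant, spent water and extract. Multiply each concentration by the corresponding volume to get masses S, A and O.
7. Report O/S as recovery. So far you have checked only removal, (S − A)/S. Removal minus recovery estimates what the skin holds.

For supporting evidence, assay aqueous protein before and after, since its loss tends to follow interphase size. On days when you can only weigh, regard a thick skin as a sign of poor recovery.

The pH recommendation comes from a single P. putida system, and trapping is inferred from missing product. Confirm it for your strain and medium by extracting triplicates at pH 2, 3, 4 and 5. Adopt whichever gives the greatest O/S and the cleanest separation.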